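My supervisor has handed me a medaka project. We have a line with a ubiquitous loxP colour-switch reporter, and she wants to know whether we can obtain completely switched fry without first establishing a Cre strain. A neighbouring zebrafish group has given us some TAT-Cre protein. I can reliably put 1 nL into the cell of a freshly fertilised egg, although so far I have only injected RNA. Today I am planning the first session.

The amount is what I most need to get right. If I copied my RNA habits and gave 100 pg, I could see nothing and wrongly decide that the protein fails in medaka. RNA presumably gets by on less because it is translated repeatedly, while a protein dose is never renewed.

Zebrafish zygotes need about 1 ng, which leaves roughly two thirds of carriers healthy and wholly converted. Half that gives mainly mosaics, and clear harm appears around ten times that. Even this guidance rests on one lot and reporter, so for medaka it only tells me where to look.

I will check the stock concentration and prepare 0.5, 1, 2 and 5 µg/µL on ice that morning. At 1 nL, those deliver 0.5, 1, 2 and 5 ng. I will keep uninjected and mock-injected siblings too.

Once the reporter is clearly visible, I will count fry as converted only if the new colour is even and the old one absent. Then I will multiply the healthy fraction by the converted fraction and adopt the dose with the largest product.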